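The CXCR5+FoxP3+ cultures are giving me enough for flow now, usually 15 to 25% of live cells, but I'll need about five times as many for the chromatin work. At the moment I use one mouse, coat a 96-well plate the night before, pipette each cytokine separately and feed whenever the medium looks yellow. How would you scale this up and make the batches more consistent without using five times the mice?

I'd check the recipe, add wells and standardise the handling. First check whether you plate all your starting cells, since pooling spleen and lymph nodes and using everything may cover much of the gap.

If you start from naive cells, fewer cytokines may roughly double your positive fraction, though this needs a pilot. Seed 40,000 in 200 µl with only 5 ng/ml TGF-β and 10 µg/ml each of anti-IFN-γ and anti-IL-4, on anti-CD3 and anti-CD28 coated at 2 µg/ml each. Sort on day 3.5 without replating. TGF-β from the start induces both markers, and the cells make enough IL-2 themselves. Extra IL-2 suppresses CXCR5, while anti-IL-2 or IL-6 plus IL-21 erodes induced FoxP3.

Sorted Tregs tolerate IL-6 and IL-21. Expand these for five to seven days with anti-CD3/CD28 beads at about two per cell and 1,000 to 2,000 U/ml IL-2, which commonly gives fivefold or more. Remove the beads, wash thoroughly and rest overnight in low IL-2, because carryover suppresses Bcl6 and CXCR5. Then polarise as usual.

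Scale with more identical wells, since density probably affects IL-2 levels. For Treg expansion, one 24-well replaces about six flat-bottom 96-wells. Keep the coating concentration and cells per unit area the same, using roughly 300 µl if coating and 1 to 1.2 ml to culture. Overnight coating is fine if you keep the timing fixed.

Make one cytokine master mix per batch from single-use aliquots stored at −80°C with carrier protein, and reserve one serum lot. Count expanding cultures on day 2 and daily afterwards, splitting to about 0.5 to 1 million cells/ml with cytokine-containing medium. By the time it turns yellow, the cells are already stressed.

Run the first batch beside your current method and compare absolute CXCR5+FoxP3+ yield, FoxP3 intensity and Bcl6. Expansion can alter chromatin, so keep its length identical across experiments. If the phenotype suffers, bank sorted material from unexpanded batches, keeping biological replicates separate.

Either way you will need to sort, or the signal will mostly come from other cells. Budget for losing up to half, and use a FoxP3 reporter if possible, since intracellular staining complicates chromatin preparation. Also check whether you can shrink the assay: ATAC-seq needs about 50,000 cells, and histone CUT&Tag works with similar numbers, which might spare you the scale-up if you were planning conventional ChIP.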